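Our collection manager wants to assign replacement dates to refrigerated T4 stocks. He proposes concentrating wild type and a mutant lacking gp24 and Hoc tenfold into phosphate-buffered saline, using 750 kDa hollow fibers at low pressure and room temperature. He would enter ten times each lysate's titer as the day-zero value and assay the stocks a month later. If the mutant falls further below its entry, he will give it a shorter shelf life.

Reducing the volume tenfold raises the titer tenfold only when every infectious particle is recovered. T4 without the head proteins gp24 and Hoc loses more infectivity than wild type during this very preparation, so his schedule would blame the refrigerator for phage lost before storage began. Day zero must be a plaque assay of the finished stock.

Before using up the lysates, he should also try a small sample of each strain in four ways: left alone, diluted 100-fold or more in the saline, run through the fibers at his intended settings, and passed over Sepharose 4B after centrifugation and 0.22 µm filtration. That size-exclusion route provides infectious mutant stocks, but it dilutes them and cannot be assumed to save more phage.

With time and temperature matched, he should titer all inputs and outputs in replicate on one day. Recovery is (titer after × volume after)/(titer before × volume before). He should then prepare the stocks by the route that recovers best, and calculate shelf life from their measured starting titers.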